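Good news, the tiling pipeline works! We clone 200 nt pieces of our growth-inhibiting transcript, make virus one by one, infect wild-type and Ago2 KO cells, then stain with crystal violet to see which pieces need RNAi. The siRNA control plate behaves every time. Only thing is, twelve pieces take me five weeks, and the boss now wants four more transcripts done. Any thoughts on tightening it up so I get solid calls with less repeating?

I'd stop making virus one piece at a time and run everything in parallel in plates. The savings are mostly in handling. Order the tiles as synthetic fragments with common cloning ends, assemble them by Golden Gate or Gibson, and package in 12- or 24-well plates. One person can reasonably handle 48 constructs per batch. Freeze single-use aliquots so a repeat doesn't need new virus.

Before tiling, test all four full-length transcripts in wild-type and Ago2 KO cells, alongside two known seed-toxic shRNAs and a scrambled one, delivered and selected the same way. Ago2 loss can block a transfected siRNA while expressed RNAs keep working, possibly through other Argonautes. This may not hold in every line, so check yours. If the knockout rescues both shRNAs, transcripts that inhibit both lines equally can be dropped from RNAi mapping. Otherwise, equal inhibition means only "Ago2 not required", including for your earlier tiles. In that case, try another line or an Ago1/2/3 knockout and repeat the shRNAs, since even the triple knockout retains Ago4.

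For long transcripts, try 600 to 800 nt blocks and subdivide only the active ones. Below about 2 kb, go straight to 200 nt tiles overlapping by 50 nt, because a second round costs more time than it saves.

Infect both lines on the same day in 96-well plates, using three virus doses in triplicate. Variable titre is a likely reason for repeats, and a dose series lets you compare wells with similar transduction. Your siRNA plate doesn't control for that, so include an inert insert, a known positive tile and the shRNA controls in every packaging batch, and check infection with the vector's marker. Fill the edge wells with PBS, fix before the controls reach confluence, then dissolve the crystal violet in 10% acetic acid and read at 590 nm.

Normalize each line to its own inert control and set the calling rule beforehand, using your existing data. At least 50% inhibition in wild type and under 20% in the knockout, in two independent infections, is a sensible start. Only hits and borderline tiles need confirming with fresh virus.

If you're facing well over a hundred tiles, a pooled dropout screen becomes worthwhile. Infect both lines in triplicate at an MOI around 0.3, maintain 1,000 cells per tile, and sequence the inserts early and after two weeks. Your current assay then serves as the validation.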